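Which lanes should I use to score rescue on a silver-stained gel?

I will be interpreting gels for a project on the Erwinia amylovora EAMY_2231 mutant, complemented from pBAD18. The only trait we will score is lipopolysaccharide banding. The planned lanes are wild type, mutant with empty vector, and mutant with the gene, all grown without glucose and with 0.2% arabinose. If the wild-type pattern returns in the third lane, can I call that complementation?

Best answer: Yes, the induced samples will give you the right verdict.

Induction does mislead with this gene when the readout is secreted exopolysaccharide, sampled at a fixed time in minimal medium. In that assay the plasmid restores output without arabinose, but adding arabinose leaves output about as low as the mutant's. Someone looking only at the induced culture would dismiss the correct gene.

You are scoring lipopolysaccharide banding, however, and for EAMY_2231 that recovers with or without induction. Arabinose does not hide the rescue you are looking for, so you have no need to search for a gentler dose.

Your negative control is also the right one. An uninduced culture carrying the gene would regain the bands too, whereas the empty-vector mutant shows the true mutant pattern.

Load material from equal amounts of cells, run the three lanes side by side, and repeat with independent cultures. If the induced construct restores the wild-type bands and empty vector does not, report the banding defect as complemented.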